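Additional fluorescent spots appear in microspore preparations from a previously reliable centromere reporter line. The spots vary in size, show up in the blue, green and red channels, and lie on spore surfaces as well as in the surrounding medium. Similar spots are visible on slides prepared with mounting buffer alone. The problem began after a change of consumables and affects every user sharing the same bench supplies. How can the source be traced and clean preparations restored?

The spots are almost certainly fluorescent debris from the new supplies, since they appear without any sample. The likeliest sources are the slides or coverslips, followed by the buffer and then tubes, tips or wipes. A series of blanks, imaged at the usual settings, should identify which.

1. Borrow trusted slides, coverslips, plastics and water from another bench, and confirm that they give a clean blank.

2. Substitute one suspect item at a time, starting with whatever changed, and count spots in five to ten fields. Particles visible on dry glass implicate the glass, while drifting ones suggest the liquid or something it touched.

3. If the glass is responsible, replace the lot. Meanwhile, wash it in detergent, rinse with ultrapure water and then ethanol, and air dry it under cover.

4. If the buffer is responsible, remake it in rinsed glassware and pass it through a 0.22 µm filter, discarding the first few millilitres. Freeze small aliquots if it contains sugar, which encourages microbial growth.

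5. If plastics or wipes are responsible, change the lot and replace any solutions they touched. Use powder-free gloves.

Should every blank remain dirty, test the water supply and immersion oil. Once blanks are clean, check a fresh reporter preparation, where true centromere signals will be nuclear and confined to the reporter's channel. Record the faulty lot number and remove it from the shared bench.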